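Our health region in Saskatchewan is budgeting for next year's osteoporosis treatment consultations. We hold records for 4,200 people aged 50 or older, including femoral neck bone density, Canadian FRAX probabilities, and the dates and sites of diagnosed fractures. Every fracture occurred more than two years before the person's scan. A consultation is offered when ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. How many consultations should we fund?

The usual approach is to count everyone whose FRAX output reaches either threshold. That count will run low, because FRAX records prior fracture only as yes or no.

Consider how each score arose. A woman with one old wrist fracture gets the same "yes" as a woman with a painful vertebral fracture or three separate breaks. If their other inputs match, so do their scores. Yet the last two histories signal fragility that persists for years and that bone density only partly captures.

For any history group, define M as observed ten-year cumulative incidence, with death as a competing risk, divided by mean predicted probability. Corrected risk is then M times the FRAX probability. This gives the following steps.

1. Count each person's distinct, clinically diagnosed low-trauma fractures, omitting the skull, neck, hands, ankles and feet. Mark clinical vertebral fractures.
2. Confirm that FRAX used femoral neck density, with "yes" entered for anyone with a qualifying fracture.
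3. For two or more fractures at any qualifying sites, multiply major fracture probability by 1.3 and hip probability by 1.7. Use 1.3 only once, even if one fracture was vertebral.
4. For a single clinical vertebral fracture, multiply only major fracture probability by 1.3.
5. Leave everyone else unchanged, including those with a lone hip fracture.
6. Count the people who now reach either threshold, and budget from that total.

Dividing each threshold by M shows who was missing. People with multiple fractures qualify from a raw major risk of about 15.4% or hip risk of about 1.8%.

The multipliers have only internal validation, mostly in women, and may overstate the excess after exactly two fractures. Show the unadjusted count alongside yours, and repeat the budget with hip multipliers of 1.3 and 2.1 to see how much that uncertain factor matters.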